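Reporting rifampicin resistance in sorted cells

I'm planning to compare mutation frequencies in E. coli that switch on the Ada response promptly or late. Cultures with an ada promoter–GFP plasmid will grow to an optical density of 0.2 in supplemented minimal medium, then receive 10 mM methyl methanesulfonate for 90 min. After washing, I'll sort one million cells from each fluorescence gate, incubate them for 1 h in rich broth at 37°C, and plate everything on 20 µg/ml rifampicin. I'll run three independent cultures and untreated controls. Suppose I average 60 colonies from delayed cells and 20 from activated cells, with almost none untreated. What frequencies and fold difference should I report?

The hour in rich broth comes between counting and plating, so the two populations could divide by different amounts before selection. For growth alone to give a threefold excess, however, delayed cells would need about 1.6 more doublings than activated cells within that hour. Cells coming from minimal medium, 10 mM methyl methanesulfonate and a sorter will spend much of it recovering, and will probably manage roughly one division at most. The delayed cells, having had less repair capacity, should also be the slower to recover and the less likely to survive. That would reduce their colony count and, if anything, understate the difference.

Report 6 × 10⁻⁵ rifampicin-resistant colonies per sorted cell for the delayed population (60 per million) and 2 × 10⁻⁵ for the activated population (20 per million), a threefold higher frequency in delayed cells. Give the paired values and their spread across the three cultures, with the untreated counts alongside. Those counts are too low for background subtraction to change the result.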